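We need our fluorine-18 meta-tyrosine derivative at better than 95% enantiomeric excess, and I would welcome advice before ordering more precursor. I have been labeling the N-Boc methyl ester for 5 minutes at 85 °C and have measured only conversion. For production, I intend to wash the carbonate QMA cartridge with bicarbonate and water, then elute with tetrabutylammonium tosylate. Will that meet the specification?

That is very unlikely, so spend your order on the N-trityl tert-butyl ester. It can remain practically enantiopure even under hydroxide conditions. Your present compound will largely racemize with either eluent, and a Boc tert-butyl version, though much better, would probably still miss your target.

Drop the bicarbonate and use just 2 mL of water. Tosylate already frees base from the resin, and bicarbonate pushes the pH higher.

These expectations have a narrow basis. Establish chiral separation with a racemate, then check 100 × (S − R)/(S + R) for both precursor and tracer.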